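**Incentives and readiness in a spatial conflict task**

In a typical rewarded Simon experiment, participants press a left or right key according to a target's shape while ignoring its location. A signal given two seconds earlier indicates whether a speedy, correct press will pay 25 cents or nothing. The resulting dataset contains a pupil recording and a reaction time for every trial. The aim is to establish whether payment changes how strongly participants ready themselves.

Quantify readiness as the rate of pupil dilation over the second running from about −700 to +300 ms relative to the target. Average each participant's artefact-free paid and unpaid trials separately. With size p and time t in seconds, the rate is Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Test the paid-minus-unpaid difference across participants. A positive value is consistent with added effort, though reward-related arousal cannot be ruled out.

Rate is preferable because two traces can be climbing quite differently before much of a gap opens between them. Readiness appears to build shortly before an expected target, and the pupil registers it late. Mean size referenced to a pre-signal baseline may consequently show no payment effect, and probably picks up intervening drift as well.

The early post-target samples belong in the fit because cognitive responses take around 400 ms to surface. Where a light reflex is possible, cut off at +200 ms.

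These boundaries have limited backing. Settle the start from the all-condition average beforehand, then confirm an approximately linear rise and a consistent direction across similar windows.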